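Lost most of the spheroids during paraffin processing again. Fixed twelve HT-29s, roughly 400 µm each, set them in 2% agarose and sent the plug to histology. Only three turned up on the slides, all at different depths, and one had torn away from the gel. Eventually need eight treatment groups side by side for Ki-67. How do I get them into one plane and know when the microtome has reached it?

Cast 2% agarose against a flat-bottomed peg mould so every well has the same floor depth. Give each group its own well, loading asymmetrically for orientation. Let the fixed spheroids settle, remove the liquid, warm the gel briefly and seal with molten agarose. Leftover liquid encourages tearing. Without pegs, settle them in separate agarose drops on a flat mould, then overlay.

Tint the spheroids with haematoxylin first, and put tissue marking ink at their level. Trim to 3 mm thick, and request overnight processing and flat embedding, spheroid side down.

Your missing nine were probably trimmed away or remain in the block, so ask for deeper levels. Next time, have histology trim gently to the ink, check unstained sections every 25 µm, then save 4 µm serials. Stain near the equators, roughly 150 µm in, since glancing sections overestimate Ki-67.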